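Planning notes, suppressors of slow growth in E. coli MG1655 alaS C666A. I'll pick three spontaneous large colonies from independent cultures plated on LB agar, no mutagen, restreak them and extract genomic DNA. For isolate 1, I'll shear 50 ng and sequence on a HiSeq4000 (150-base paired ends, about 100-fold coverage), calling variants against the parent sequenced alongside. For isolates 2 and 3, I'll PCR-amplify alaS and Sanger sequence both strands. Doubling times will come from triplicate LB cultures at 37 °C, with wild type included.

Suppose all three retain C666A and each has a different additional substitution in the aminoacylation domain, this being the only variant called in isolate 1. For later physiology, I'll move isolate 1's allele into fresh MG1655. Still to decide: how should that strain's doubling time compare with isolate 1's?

Only isolate 1 has a genome sequence, and short reads can miss changes such as rearrangements between repeats or, with routine variant calling, insertion-sequence movements and amplifications. If one of those were the real suppressor and the alaS substitution a passenger, the rebuilt strain would grow as slowly as the C666A parent.

That would take a remarkable coincidence. The aminoacylation domain is encoded by roughly 1.4 kb of a 4.6 Mb genome, or about 0.03%. Without mutagen, each isolate should carry very few new mutations, consistent with the single call in isolate 1 at 100-fold coverage against its parent. A passenger landing in that small region would be unlikely once, and it is not credible in three independent cultures. The substitutions also differ, so they cannot be one variant inherited from the starting stock. Isolates 2 and 3 could carry changes elsewhere, but those would not explain the repeated hits in alaS, and they will not enter the new strain.

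The location also makes biochemical sense. C666A impairs editing of tRNA-Ala mischarged with serine or glycine. A second change in the aminoacylation domain could reduce mischarging and so lessen the need for editing, although the growth data alone will not establish that mechanism.

I will transfer the whole allele, carrying both C666A and the new substitution, into the native alaS locus and confirm both sites by Sanger sequencing. The resulting strain will then have effectively the same genotype as isolate 1.

Its doubling time in LB at 37 °C should match isolate 1's within the scatter of the triplicates and be shorter than that of the C666A parent. Whether isolate 1 recovers wild-type growth fully or only partly, the rebuilt strain should recover to the same extent and be suitable for the physiology experiments.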